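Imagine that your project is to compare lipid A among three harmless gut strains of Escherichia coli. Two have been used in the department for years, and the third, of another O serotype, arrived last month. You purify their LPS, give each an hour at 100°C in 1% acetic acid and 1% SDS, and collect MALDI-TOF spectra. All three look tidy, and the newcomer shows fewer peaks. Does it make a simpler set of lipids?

You cannot say yet, because the instrument barely sees LPS that remains whole. The acid-sensitive bond is conserved, yet one strain may need around four times as much acid, SDS and time. Core differences are suspected, but neither the cause nor the frequency is established.

So ask a gel, for every new strain. Load equal quantities before and after hydrolysis, include a familiar strain, and add starting material diluted ten times. Stain with silver. If the remaining O-antigen ladder is paler than that dilution, you have cleaved about nine tenths or more.

What if it stays dark? Go to 2% acid and 2% SDS, and sample each hour for four hours. Move to 4% only if that fails. Use the mildest treatment that abolishes the ladder, and leave cooperative strains on the original recipe.

Having escalated, purify LPS again, hydrolyze it in 1 M acetic acid at 100°C for 1.5 to 4 hours, and check that the spectra match. Finally, expose a familiar strain to your stronger recipe. New losses of phosphate (80 Da), aminoarabinose (131 Da) or acyl chains reveal which differences you could have made yourself.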